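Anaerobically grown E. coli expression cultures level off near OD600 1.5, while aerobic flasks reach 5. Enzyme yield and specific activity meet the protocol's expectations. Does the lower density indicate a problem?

No, an OD600 of around 1.5 is normal for anaerobic E. coli. Without oxygen, cells get much less energy from each glucose molecule and accumulate fermentation acids, so they stop growing earlier.

Your yield and specific activity are the measures that matter, and both are on target, so keep the protocol as it is. If you need more enzyme, the simplest route is to grow a larger volume.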